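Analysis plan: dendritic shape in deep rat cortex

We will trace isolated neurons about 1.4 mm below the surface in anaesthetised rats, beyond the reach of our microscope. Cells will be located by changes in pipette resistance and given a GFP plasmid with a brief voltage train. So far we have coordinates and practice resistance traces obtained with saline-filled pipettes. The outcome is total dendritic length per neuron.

Plasmid will be dissolved in potassium gluconate internal solution, because in mouse cortex saline detects cells normally yet can leave none labelled. The recipe is 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm). We will stop advancing at an 8–10% resistance rise and electroporate only cells that spike, testing silent ones with current pulses. The evidence is limited and may not transfer to rats, so we will check expression in two or three brains before collecting measurements.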